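"Absent from the pellet, so never recruited." That is the hasty verdict when stress granules are spun out of mildly heated yeast and one protein is missing. Yet that protein can form visible foci in cells. Its association probably collapses during lysis, while the standard markers hold on.

Ribosomes set a similar trap. Split them by removing magnesium with EDTA, and their RNA loosens too. Even a true ribosomal protein can end up at the top of the gradient, looking unattached. In both cases, we see only the partnerships that withstood our handling.

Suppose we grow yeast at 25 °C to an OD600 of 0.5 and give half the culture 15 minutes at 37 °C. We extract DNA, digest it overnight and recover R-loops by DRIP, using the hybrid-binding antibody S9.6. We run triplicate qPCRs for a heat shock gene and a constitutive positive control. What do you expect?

Notice how long an unfixed structure must last before anything detects it. Weak associations come apart during such work, and strong ones remain to reassure us. Our constitutive gene corresponds to the granule marker, and the newly induced hybrid to the protein that slips away. So we may get a good control and no induction, and wrongly declare the gene free of R-loops.

DRIP can fail in just this way, probably because the hybrids are unstable, although the evidence is narrow and their lifetimes are unmeasured. Use R-ChIP, which crosslinks a hybrid-binding enzyme in place. Express FLAG-tagged RNase H1, give cultures 1% formaldehyde for 10 minutes at their own temperature before pelleting, and immunoprecipitate the tag from sonicated lysate. Accept a signal that rises with heat and exceeds both an intergenic region and heated empty-vector cells.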